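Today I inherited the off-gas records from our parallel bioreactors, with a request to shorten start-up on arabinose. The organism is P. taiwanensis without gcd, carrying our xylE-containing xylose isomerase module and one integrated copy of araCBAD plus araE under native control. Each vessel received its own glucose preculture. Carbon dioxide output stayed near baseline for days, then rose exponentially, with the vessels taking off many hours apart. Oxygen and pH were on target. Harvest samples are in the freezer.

Carbon dioxide comes from whichever cells are active, so these traces could belong to mutants that overtook each inoculum. Boosting uptake would be premature, and the healthy glucose precultures tell me little about the induced cassette.

My main suspect is araE. In this background it can impair arabinose growth even at one natively regulated copy, while araCBAD alone supports good growth. I will therefore rebuild without araE and its promoter. Not every lab sees the same behavior, so I need to compare independent clones of both designs on both sugars, allowing up to a week.

I will record takeoff time separately from the slope of ln(CO2 evolution rate) against time, which approximates growth rate during balanced growth. OD samples will check that estimate.

Meanwhile I will retest colonies from each harvest and sequence the cassettes of fast ones. Independent stops or frameshifts in araE would support my suspicion, while missense changes would need a deletion test. I will switch our reactor strain once the clean rebuild matches those isolates in both lag and rate.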